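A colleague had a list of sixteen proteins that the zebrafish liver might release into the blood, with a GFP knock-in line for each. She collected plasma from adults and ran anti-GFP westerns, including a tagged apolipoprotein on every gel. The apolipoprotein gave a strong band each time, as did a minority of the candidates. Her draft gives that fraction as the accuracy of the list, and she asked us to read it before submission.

The fraction in the draft depends on both how many candidates circulate and how often this blot sees a circulating protein. The apolipoprotein shows only that the blot worked. Tags can impair folding or secretion, processing can remove them, and background can hide faint bands, so half or more of real plasma proteins may be missed. That estimate rests on thin evidence from flies, and she needs her own.

1. Obtain at least five lines, preferably more, with comparable knock-in tags on independently established plasma proteins. This is the essential addition. They should span the candidates' abundance, size and processing, since an entirely abundant panel would flatter the assay.

2. Bleed and blot them exactly like the candidates. Include untagged fish for background and an intracellular GFP line for leakage.

3. Count a line as detected if it gives a reproducible band at the fusion size that is absent from untagged fish and exceeds leakage. Label the rest "not detected, inconclusive."

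4. With k of n controls detected, calculate sensitivity as s = k/n and the false-negative rate as 1 − s. Blank controls stay in n. If all are blank, troubleshoot first.

5. Report the 95% Wilson interval, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

6. Compare the candidate count with 16 × s. If s were one half, a flawless list would yield only about eight detections. A count near expectation is compatible with a good list, though it validates no missing protein. A much lower count suggests false candidates or easier controls.

7. Compare transcript levels of detected and undetected lines with a Mann–Whitney test. She should not assume that strong liver expression makes a blank lane decisive.

Important missing candidates can be pursued by enrichment or tagged overexpression in liver, although overexpression shows only that a protein can enter the blood.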